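A cell biologist naturally assumes that withdrawing serum merely quiets the background. But starved cells can also make less of their own growth factor, which is probably why a receptor that they normally stimulate falls silent.

Someone preparing tissue for sequencing assumes that digestion on ice gives a clean reference for warm digestion. Yet cells make stress transcripts in both, so agreement between the two proves little. In each field, a step intended to clean up the measurement leaves its own mark.

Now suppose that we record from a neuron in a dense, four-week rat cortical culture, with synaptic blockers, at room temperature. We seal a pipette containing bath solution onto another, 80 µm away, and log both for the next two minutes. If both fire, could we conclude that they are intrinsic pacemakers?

Ask what we have just done to them. Sealing is our starvation or digestion, and the bath-filled pipette is our ice, a precaution that leaves the stimulus in place. Starvation hides activity, but this, like digestion, adds it. Outflow and indentation start a calcium wave that spreads despite synaptic blockers, apparently through gap junctions. Nearly half of responding neighbours fire, and responders remain more excitable for minutes. We may have made our own pacemakers.

So keep those first minutes out of your spontaneous baseline, even if input resistance looks perfect. Approach gently and wait ten minutes, at least five, after the latest seal, including the cell-attached neuron as a precaution. Then log spikes before any current steps, and check minute by minute that the rate is steady.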